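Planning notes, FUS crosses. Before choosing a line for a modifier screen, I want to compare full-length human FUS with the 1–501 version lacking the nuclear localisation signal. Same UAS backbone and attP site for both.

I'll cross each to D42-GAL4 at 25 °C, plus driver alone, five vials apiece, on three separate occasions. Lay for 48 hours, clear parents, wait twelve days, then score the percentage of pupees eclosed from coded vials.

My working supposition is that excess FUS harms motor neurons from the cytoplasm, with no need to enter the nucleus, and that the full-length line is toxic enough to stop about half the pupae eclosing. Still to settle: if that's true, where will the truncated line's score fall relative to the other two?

Removing residues 502–526 takes away the signal that transportin uses to import FUS, while leaving the low-complexity region and the main RNA-binding domains. With the same backbone and landing site, transcription should be similar, so the truncated line should have considerably more cytoplasmic FUS than the mostly nuclear full-length line. On your supposition, that means more damage.

If the ranking came out misleading while the driver control looked healthy, I would look first at the denominator. Animals that die as larvae never enter a score based on pupae, so a very toxic line could be represented only by its mildest survivors. To reverse the order, though, larval losses would have to be heavy and those survivors would have to eclose better than full-length animals. That is unlikely among siblings of one genotype, since escaping the pupal case is a demanding motor task that tends to fail before crawling or pupariation does. Your total pupal counts would also reveal such a loss.

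The other thing the driver control cannot show is protein abundance, because a shared attP site does not guarantee equal stability. However, the truncated protein would probably need to be several-fold scarcer to cancel its shift into the cytoplasm, and this short deletion gives no particular reason to expect that. Developmental delay is a smaller concern, since your animals will be twelve to fourteen days old and normally eclose at about ten.

If your supposition is right, the truncated line should score lowest, with driver alone near complete eclosion, full-length at about 50%, and 1–501 clearly below that, possibly near zero. If it instead ecloses as well as the driver control, with normal pupal numbers and confirmed protein expression, that would count against your supposition and suggest that toxicity needs nuclear entry.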